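A bull's DNA-based breeding score should be perfectly heritable, yet such scores can seem much less so, probably through pedigree and genotype errors. A model forbidding that noise must count it as genetic, which should weaken the score's estimated correlation with real performance.

Seal tracks are often sorted into just travel and search. Loose, wide-ranging searching has no category, so some becomes travel, and foraging is undercounted. In both cases, whatever the model excludes is credited elsewhere.

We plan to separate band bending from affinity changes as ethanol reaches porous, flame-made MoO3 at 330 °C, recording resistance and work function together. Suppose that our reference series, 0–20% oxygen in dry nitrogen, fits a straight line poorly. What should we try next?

| Case | Excluded | Absorbed by |
|---|---|---|
| Cattle | Score noise | Genetic variance |
| Seals | Broad search | Travel |
| Film | Oxygen-driven affinity change | Reference slope |

A forced slope could invent an ethanol affinity shift of either sign. For MoO3 this is only a suspicion. On hot, flame-made, undoped γ-WO3, however, the oxygen relation can be non-monotonic, possibly through molecular adsorption, while an analyte still gives a log-linear one.

Plot R and φ separately against oxygen. Unless both rise reversibly and ln R is linear in φ, report that series unfitted. Next, run ethanol from below 1 ppm to tens of ppm in dry air at constant oxygen. Fit ln(R/R_air) = Δφ/(mkT), and if it is straight, use its own slope as your guide to transduction.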